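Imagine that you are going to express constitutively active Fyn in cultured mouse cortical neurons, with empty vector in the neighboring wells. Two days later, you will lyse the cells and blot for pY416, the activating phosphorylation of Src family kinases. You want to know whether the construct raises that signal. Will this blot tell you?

Yes, it will. You may remember that lysates mislead when we knock down Csk in these neurons. There, overall pY416 hardly shifts, although a greater share comes down with surface proteins. But look at what we are putting in today. Constitutively active Fyn produces cell-wide activation, which shows up strongly in the lysate. A surface pull-down would rise along with its input, and dividing one by the other would hide the effect. So load equal amounts of whole lysate, probe for pY416, and compare Fyn with empty vector.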